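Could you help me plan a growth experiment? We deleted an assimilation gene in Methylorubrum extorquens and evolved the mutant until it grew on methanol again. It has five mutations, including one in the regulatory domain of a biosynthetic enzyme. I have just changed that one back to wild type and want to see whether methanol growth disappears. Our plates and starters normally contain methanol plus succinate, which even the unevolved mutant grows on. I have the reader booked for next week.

The usual approach would be to use your normal starters and wash them, but that medium may select for the very ability you want to test. Your revertant keeps four other mutations and could be one step from using methanol again. If many changes in that regulatory domain will do, suppressors can multiply in the starter and make a required mutation seem unnecessary.

1. Take methanol out of the preculture. This matters most. Try succinate alone, and if the block leaves part of metabolism unfed, add a substrate that reaches that side by another route.
2. Compare candidate media side by side. Support for this precaution is narrow, and a substitute could reward the same bypass. Choose one that grows both strains, leaves the evolved parent able to grow on methanol, and gives the least revertant escape.
3. Remove methanol from recovery plates and stock cultures too. Restreak your current revertant, verify single colonies, and keep transfers few.
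4. Start about eight precultures, each from its own colony, because wells filled from one tube share its suppressors. Raise the parent in the same medium.
5. Wash three times in carbon-free medium, spinning at 6,000 × g for three minutes. Inoculate your methanol medium at OD600 0.01, and include succinate-supplemented wells to show that the cells are alive.
6. Record growth for at least five days, or longer if the parent is slow. Draw each curve separately, since a mean conceals occasional escape.
7. Sequence the complete reverted gene from every revertant culture that grows, as a suppressor may alter a different residue. If you find nothing, retest isolates and sequence their genomes.

If the parent grows reliably and the living revertants do not, you have support for necessity. Irregular lags and rates point toward suppressors, while consistent growth without new mutations suggests that the allele is dispensable.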